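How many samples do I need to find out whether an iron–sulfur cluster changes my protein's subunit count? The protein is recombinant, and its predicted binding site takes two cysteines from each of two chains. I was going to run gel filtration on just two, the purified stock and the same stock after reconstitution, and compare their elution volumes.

Add a chelated sample, a mock treatment and a folded mutant lacking those cysteines, then reconstitute from the chelated material. Your two samples could elute together even if a switch exists. Human NUBP1 from E. coli can be entirely dimeric while colorless and essentially cluster-free, but chelation turns it into a monomer that cluster binding dimerizes. Whether yours does likewise needs testing.

Leave an aliquot overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid (PDC) and 25 mM MOPS, pH 7.0. For the mock, replace PDC with salt at the same ionic strength. Run both beside the stock and mutant, at equal concentration in 5 mM DTT.

Next remove the PDC and reconstitute the treated protein and mutant anaerobically, including a reaction with iron but no sulfide. Desalt and promptly measure size, iron and sulfide. If chelation leaves a dimer, examine folding, free thiols and residual metal before naming an apo size.

Report an apo monomer if both chelation and mutation produce one, and credit the cluster if dimer returns only with sulfide and the intact site.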